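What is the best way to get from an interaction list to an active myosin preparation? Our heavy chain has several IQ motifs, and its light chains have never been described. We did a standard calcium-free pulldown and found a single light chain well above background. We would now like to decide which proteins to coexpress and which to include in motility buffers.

Treat calmodulin as a candidate too. It can occupy most sites on an active calcium-free motor and still escape during washing. Run matched pulldowns with 1 mM EGTA or 1 mM calcium, using bait without IQ motifs as background. Even if both lack calmodulin, coexpress it with your hit and purify with it present. Next, measure calcium-free gliding across doses of each chain and their mixture, taking calmodulin to about 10 µM. If calmodulin restores speed, keep it saturating. Should surplus hit protein slow movement, deliver that chain solely through coexpression.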